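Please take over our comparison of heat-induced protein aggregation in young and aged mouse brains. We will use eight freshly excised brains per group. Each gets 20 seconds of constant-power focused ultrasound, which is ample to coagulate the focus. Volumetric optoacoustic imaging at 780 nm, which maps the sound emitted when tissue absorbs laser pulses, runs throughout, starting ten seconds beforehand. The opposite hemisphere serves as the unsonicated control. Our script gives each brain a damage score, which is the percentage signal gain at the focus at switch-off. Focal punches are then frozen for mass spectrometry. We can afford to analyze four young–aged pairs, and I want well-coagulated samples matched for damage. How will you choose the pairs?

The tempting move is to take the four closest pairs among the high scorers. That works if more gain at switch-off means more coagulation, which we haven't established. How could it fail?

Optoacoustic amplitude depends on absorption, on the light reaching the focus, and on how efficiently heat becomes pressure. That efficiency rises with temperature, by a few percent per degree in watery tissue, and switch-off is the hottest moment. Much of the gain could therefore be reversible warming. Coagulation then changes the tissue itself. Altered haemoglobin can raise absorption at 780 nm, while increased scattering can keep light from the focus, and the thermal response changes too. The signal could jump, flatten or even fall as damage proceeds, so a thoroughly cooked brain might score the same as one that coagulated late.

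Could constant power rescue the score? It fixes what we deliver, but coupling and acoustic absorption still vary. Hotter usually does mean more damaged, yet that helps only while the signal tracks temperature, which is doubtful beyond coagulation. The opposite hemisphere corrects drift, but it is never heated, so it cannot separate these effects. Outright failure to coagulate worries me less, since twenty seconds is ample. The larger risk is that age changes the optical response, so equal scores hide unequal heating histories that we then call an age effect.

Fortunately, we record the whole time course. Warming alone should give a smooth rise that gradually slows, whereas coagulation should introduce a sharper departure in either direction. Its timing is much less sensitive to baseline brightness, and tells us roughly how long each focus kept cooking. I'm fairly sure the single score is unsafe, though less sure that every trace will break cleanly.

I would therefore keep imaging through a fixed cooling period before punching, and accept only brains with a lasting change across the punch volume relative to the opposite side. Among those, I would choose the four young–aged pairs with early, closely matched breaks in their traces, regardless of their switch-off scores.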